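Keeping phosphoserine in isotope-labelled proteins

When phosphoserine is encoded at an amber codon in ΔserB E. coli lacking release factor 1 (RF1), a good yield of full-length protein is unsafe evidence of phosphorylation. High-density isotope labelling that works in an RF1-containing host gives good reporter yields in the RF1-deficient host, but at worst about 90% of the purified protein lacks the phosphate.

Grow at low density and express at 37°C instead. This largely restores phosphorylation, to roughly 80–90% or better.

A workable recipe starts with about 10 colonies carrying the amber construct and the phosphoserine machinery. Shake them overnight at 37°C in 25 mL of ZY non-inducing medium with selective antibiotics. Add 1 mL to 100 mL of complete labelled medium, such as Celtone, in a 500 mL baffled flask, and shake at 37°C and 200 rpm. At an OD600 of about 0.8, induce with 0.11 mM IPTG, and harvest about 4 hours later.

RF1 normally terminates translation at amber codons, and without it near-cognate tRNAs read them more readily. One possible explanation is that these tRNAs outcompete the phosphoserine system under high-density labelling conditions and insert ordinary amino acids. Alternatively, phosphoserine may go in correctly and then lose its phosphate to cellular phosphatases, in which case overnight expression could erode the gain. Low-density, warm growth with an early harvest is sensible under either explanation.

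For a new protein, grow a small culture identically in the same medium, unlabelled, and look for nearly all the purified protein to run slower than an unphosphorylated control on a Phos-tag gel. If much stays unshifted, measure the intact mass: serine at the site (80 Da lighter) suggests harvesting earlier, whereas another residue, such as glutamine, indicates misreading and calls for different growth conditions or another host.

The failure is known for a GFP reporter with one amber site in B95(DE3) ΔA ΔfabR ΔserB, and the remedy works there for both the reporter and amelogenin. The problem does not extend to every dense culture, since rich autoinduction medium gives high phosphorylation in the same strain. Other RF1-deficient strains, multiple amber sites and proteins that need cold expression are untested, so treat their phosphorylation as unknown until measured.

By default, label phosphoserine proteins in an RF1-deficient host at low density in complete labelled medium at 37°C, harvest about 4 hours after induction, and judge the preparation by its phosphorylated fraction rather than its yield.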